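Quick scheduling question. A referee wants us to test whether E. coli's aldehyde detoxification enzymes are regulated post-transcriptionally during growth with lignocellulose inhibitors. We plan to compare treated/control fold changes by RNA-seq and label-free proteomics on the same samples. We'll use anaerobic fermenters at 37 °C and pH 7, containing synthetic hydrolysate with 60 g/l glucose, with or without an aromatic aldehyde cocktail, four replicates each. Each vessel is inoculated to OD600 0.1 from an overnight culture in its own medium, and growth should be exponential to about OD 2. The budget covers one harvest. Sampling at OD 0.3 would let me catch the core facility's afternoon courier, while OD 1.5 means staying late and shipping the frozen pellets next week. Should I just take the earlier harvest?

The evidence for post-transcriptional regulation would be a mismatch between RNA and protein fold changes, so the harvest must minimise other causes of mismatch. Biomass is unlikely to decide it, because a fermenter at OD 0.3 should supply enough for both methods. A week of storage is also harmless for promptly stabilised pellets at −80 °C, and both densities fall within the expected exponential range.

However, reading protein against RNA presumes roughly steady growth. Transcripts adjust within minutes, whereas most E. coli proteins are stable and are replaced mainly by dilution. At OD 0.3 the cultures have doubled only about 1.6 times, and roughly a third of their protein could still come from the inoculum. At OD 1.5, after almost four doublings, that share is about 7%.

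Growing each overnight culture in its own medium helps, since the treated cells have already met the inhibitors. It does not ensure an exponential proteome, though. Those cultures may have entered stationary phase and exhausted their aldehydes, and the two media may leave them in different states, so the inherited protein need not cancel in the ratio. That could mimic the very regulation the referee is asking about, and four replicates would share the bias.

The later harvest has its own risk. Cells reduce aromatic aldehydes to alcohols, and if the cocktail runs out, transcripts could fall while the enzymes persist. Nothing stated establishes that it will run out, and exposure can be checked cheaply, whereas the large inherited fraction at OD 0.3 is built into the design.

The better plan, with moderately high confidence, is to stay late, harvest near OD 1.5 and ship next week. Before committing the single harvest, measure residual aldehydes in one treated pilot culture, and bring sampling forward to about OD 0.8 to 1.0 if they are largely gone by 1.5.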